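Have you ever wondered how a correction could create a result? Yeast geneticists map a protein's binding by fusing it to a DNA-cutting enzyme, then dividing by the cutting from free enzyme. If a mutation makes the free enzyme more abundant, intact binding looks lost. Any divisor that outgrows its numerator can do this.

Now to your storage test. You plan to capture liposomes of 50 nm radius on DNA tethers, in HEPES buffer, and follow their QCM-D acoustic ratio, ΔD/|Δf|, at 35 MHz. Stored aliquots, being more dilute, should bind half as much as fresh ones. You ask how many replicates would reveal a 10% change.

Your groups will have different denominators, and division cancels that only if the numerator keeps pace. Your frequency shift, unlike the free enzyme, reports faithfully, but tethered particles happen to dissipate as roughly coverage^0.85. Unchanged stored liposomes will therefore score about 10% higher, and replication will only make that false softening more convincing.

Extrapolating to zero is for directly adsorbed particles, since your ratio keeps climbing as binding falls. Instead, zero both signals before capture and check that log ΔD against log |Δf| has a slope near 0.85. Fit ΔD = a|Δf|^0.85 to each pilot run, and calculate your replicate number from the scatter in a.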